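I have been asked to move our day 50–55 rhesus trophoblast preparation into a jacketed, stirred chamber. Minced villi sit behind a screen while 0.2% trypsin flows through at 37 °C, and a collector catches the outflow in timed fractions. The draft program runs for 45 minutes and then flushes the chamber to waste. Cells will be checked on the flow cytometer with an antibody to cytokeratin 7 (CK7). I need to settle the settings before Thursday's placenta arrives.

The run length matters most. Although this chamber has no rounds, the tissue still accumulates time in mild trypsin. In tubes, the first 50 minutes or so tend to give a scanty, poor harvest, and the useful cells emerge from then until about minute 200. Our program could flush most of them away.

I will run for 200 minutes, keeping the first 50 apart and then collecting five 30-minute fractions into serum, to a final 10%. Each gets filtered, spun for 20 minutes on 30%/65% Percoll, washed and plated on collagen. My instinct says that such a long run will give fibroblasts, but few may remain after the gradient and attachment. I will shorten it only if yield drops or vimentin-only cells climb.

The panel therefore needs vimentin, which will also expose early double-positive cells that a CK7 gate would accept. At 24 hours I want at least 90% of single cells to be CK7-positive and vimentin-negative.

These timings have thin support, and continuous flow could bring the window forward. I will choose fractions, including the earliest, by purity, count, attachment and a test thaw.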